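High hydrogenase activity might suggest that purified formate hydrogenlyase is complete. In fact, this bacterial complex loses nearly all of one loosely attached subunit when prepared in an oxygen-free atmosphere containing hydrogen, possibly because reduction of a metal site weakens the attachment.

An ancient DNA library can look equally sound after enzymes have destroyed its uracil-containing by-products. Those enzymes also attack the sample's uracils, however, and can erase the mark of antiquity from one end of the fragments. The chemistry differs, but each preparation passes its usual test while losing something vulnerable.

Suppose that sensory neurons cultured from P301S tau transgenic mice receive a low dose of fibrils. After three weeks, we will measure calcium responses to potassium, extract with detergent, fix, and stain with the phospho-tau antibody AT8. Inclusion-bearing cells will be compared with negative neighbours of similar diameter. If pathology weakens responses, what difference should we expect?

The groups are sorted by what withstands a removal step, so less stable material will seem never to have existed. Bright inclusions reassure as the enzyme's activity does, while soluble phospho-tau may share the fate of the subunit and the uracils. If neighbours carry such tau and are impaired, expect a misleadingly small difference.

Extraction can obscure widespread seed-induced staining in P301S cultures, though laboratories disagree and sensory neurons need their own check. Stain seeded and unseeded cultures fixed in 4% paraformaldehyde before permeabilisation. Clear separation by AT8 justifies classifying without extraction, with early pathology scored separately. High staining in both, sometimes seen with viral overexpression, calls for MC1, pFTAA or extraction and no early class. Under either scheme, measure the neighbours' responses against unseeded P301S cultures.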